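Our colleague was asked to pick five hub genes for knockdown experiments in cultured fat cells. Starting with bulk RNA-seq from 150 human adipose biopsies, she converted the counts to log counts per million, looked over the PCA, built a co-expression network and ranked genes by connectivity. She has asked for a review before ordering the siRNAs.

Hold the order, because the ranking depends on correlations that scaling can distort. Genes whose counts aren't proportional to library size retain depth trends, which can manufacture hubs and cancel real edges without showing in the leading components.

She should obtain each normalized gene's Spearman correlation with log total filtered raw counts. If far more than 5% exceed 2/√150, about 0.16, in magnitude, she should regress every gene on that log total, rebuild the network from residuals and rerank. Known co-expression should persist, and needs checking because the adjustment can remove depth-linked biology.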